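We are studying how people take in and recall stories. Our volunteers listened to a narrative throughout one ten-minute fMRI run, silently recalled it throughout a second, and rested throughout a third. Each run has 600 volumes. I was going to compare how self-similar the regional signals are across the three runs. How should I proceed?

Your series arise from uninterrupted recording, with one mental activity per run. Had listening and recall alternated every few seconds, you would have to stitch fragments together, which tends to inflate task Hurst exponents and calls for similarly cut rest. Your runs have no joins, so compare them directly.

Apply standard detrended fluctuation analysis. Cumulatively sum each demeaned signal, remove quadratic trends in windows of varying size, and regress log root-mean-square residual on log window size. Use one range that is straight in all three runs, and compare the slopes region by region.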